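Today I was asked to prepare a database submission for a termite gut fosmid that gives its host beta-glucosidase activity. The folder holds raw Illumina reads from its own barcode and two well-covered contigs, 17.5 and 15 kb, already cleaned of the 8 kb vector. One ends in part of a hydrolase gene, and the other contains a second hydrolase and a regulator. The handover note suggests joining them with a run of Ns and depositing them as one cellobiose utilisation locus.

Those Ns would assert that the pieces lay together in a genome, and I do not know that. A repeat could have split one insert. But I would get the same files from a circle holding two independent inserts with a backbone at each boundary, since the identical backbones would assemble as one and then be cleaned away.

Does size rescue me? Adding one vector to 32.5 kb gives 40.5 kb, and adding two gives 48.5 kb. Phage heads accept around 38 to 52 kb, so it does not.

I will make sure the DNA came from a restreaked colony, and prepare it afresh if not. Then I can search the raw reads for vector junctions. Vector at two contig ends points to one insert. Vector at all four points to two inserts, provided I have excluded mixed clones. I can also divide median vector coverage by median insert coverage, expecting roughly one or two according to the backbone count. That would be meaningless in an unbarcoded pool, and even here bias could mislead me. I know of no validation of either check, so I will compare them with the finished structure.

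What I really need is a long-read assembly of the intact circle, vector and all. For every backbone, I want individual reads covering its full length plus unique sequence on both sides. Afterwards I will pick an enzyme that cuts the backbone once and spares the inserts. I should see one fragment for a normal clone or two for a double, with sizes adding up to the assembly.

A vector-free connection, in reads or a sequenced PCR product, would let me submit one record. Otherwise, if vector separates the pieces, each gets its own annotation and taxonomy. The partial hydrolase may then have been cut during cloning, and I will need subclones to locate the activity.

Until then I can describe gene order within each contig, stating that they may be one interrupted insert or separate fragments and that their linkage is undetermined.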